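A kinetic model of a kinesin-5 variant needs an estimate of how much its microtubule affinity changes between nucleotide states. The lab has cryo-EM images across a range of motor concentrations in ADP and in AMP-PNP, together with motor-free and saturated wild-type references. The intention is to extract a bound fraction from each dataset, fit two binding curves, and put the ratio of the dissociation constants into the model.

Each image records heads attached at sites 80 Å apart, with a fraction f filled and each head displaced axially by some distance u.

A head contributes to the 80 Å reflection with phase shift 2πu/80. For Gaussian displacements of standard deviation σ, the mean amplitude is proportional to f × exp(−2π²σ²/80²). Squaring gives I ∝ f² × exp(−4π²σ²/80²). Thus a saturated lattice with σ = 15 Å resembles a rigid, half-filled one, and treating that as the bound fraction would corrupt the affinity ratio.

Displacement spreads density but preserves its integral, which suggests the remedy. Sum aligned segments regardless of apparent decoration, average axially, and normalize to the wall at matched defocus and protofilament number. Integrate all the outer density, including its diffuse fringe, to obtain M. Because M rises roughly linearly with occupancy, f ≈ (M − M_bare)/(M_saturated − M_bare).

Fit these values against free motor concentration. This estimator has little experimental backing and may lose extremely mobile heads, so verify both curves by co-sedimentation in the corresponding nucleotide and buffer before using the ratio.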